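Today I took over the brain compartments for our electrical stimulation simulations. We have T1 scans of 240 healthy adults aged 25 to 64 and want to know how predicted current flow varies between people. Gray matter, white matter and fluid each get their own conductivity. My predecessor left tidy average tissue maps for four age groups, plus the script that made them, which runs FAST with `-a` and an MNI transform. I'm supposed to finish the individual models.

That `-a` without `-A` tells me the averages came from segmentations initialized with MNI priors. Initialization is enough to bias FAST, apparently toward excess white matter, which would give some gray matter the wrong conductivity. Grouping by age helps, but an error common to the inputs survives averaging. I have to rebuild these maps.

I'll go back to the bias-corrected, extracted brains and segment them natively with no priors, checking for repeated mislabeling. For each ten-year group, I'll equalize gray matter intensity, make a rigidly aligned average, and refine it through nonlinear registration and reaveraging until the root mean square difference levels off. Each person's final warp then carries their partial volume maps into that template, where I average tissue by tissue.

Those new priors go back into FAST through `-A`, with each person's transform through `-a`. I must add `-P` so they shape the final classification too.

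Better current estimates aren't guaranteed. I'll get manual labels on held-out scans and examine overlap and signed volume differences, since comparing old and new models only reveals sensitivity to the priors.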